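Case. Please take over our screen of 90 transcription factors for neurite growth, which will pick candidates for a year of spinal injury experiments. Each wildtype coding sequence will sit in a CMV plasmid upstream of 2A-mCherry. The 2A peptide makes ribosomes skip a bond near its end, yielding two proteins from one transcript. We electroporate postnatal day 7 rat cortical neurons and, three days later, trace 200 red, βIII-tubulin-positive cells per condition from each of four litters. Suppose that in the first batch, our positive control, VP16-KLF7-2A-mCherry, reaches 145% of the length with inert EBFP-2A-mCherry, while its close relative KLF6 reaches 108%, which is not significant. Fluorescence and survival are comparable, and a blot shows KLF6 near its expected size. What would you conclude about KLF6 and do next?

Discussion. The 108% is the length of red neurons, so reading it as KLF6's effect assumes that red cells contain working KLF6. Fluorescence shows that the transcript was translated, which leaves room for the protein to be inactive.

Poor delivery and toxicity are unlikely given comparable fluorescence and survival. The blot argues against absent protein or a predominantly unskipped mCherry fusion, and the 145% shows that the assay can detect growth. Four litters could miss a modest effect, but probably not one of that size.

What exactly does the ribosome release, though? Because skipping occurs near the end of 2A, the upstream protein keeps roughly twenty extra residues, a shift of about 2 kDa that your blot could easily miss. Your wildtype coding sequence therefore makes a C-terminally tagged protein. I know that KLFs carry their DNA-binding zinc fingers at the extreme C terminus, so this tail lands beside an essential domain.

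The strongest objection is that VP16-KLF7 carries the same tail beside very similar fingers and works. That makes complete loss of DNA binding unlikely. However, VP16 is a powerful foreign activator that could compensate for weaker binding or a lost cofactor interaction. The control cannot show that a factor relying on its own activity tolerates the tail. KLF6 might instead simply need VP16, but it is generally known to promote neurite growth in its native form, which keeps me suspicious of the construct.

I would record KLF6 as unresolved. Interference by the tail is a real risk, well short of established, and it matters because all 90 factors share the design and false negatives would never be revisited.

Before running more batches, I would compare the present construct with mCherry-2A-KLF6, which leaves only an added N-terminal proline, and with untagged KLF6 expressed separately from mCherry. Each would have its matching EBFP control in the same litters. If freeing the C terminus restores growth, I would rebuild the library in the successful format. If all versions stay flat, I would score KLF6 as weak here and resume the screen.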